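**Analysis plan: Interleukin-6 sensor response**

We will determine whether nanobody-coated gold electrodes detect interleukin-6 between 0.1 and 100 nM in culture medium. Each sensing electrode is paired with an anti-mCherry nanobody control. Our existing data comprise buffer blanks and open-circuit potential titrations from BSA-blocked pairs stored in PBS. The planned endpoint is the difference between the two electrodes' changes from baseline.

These voltages arise from any change at the gold interface, including shifts left by proteins that have already washed away. BSA does not reliably prevent such shifts, and protein-free blanks cannot expose them. A rising control would exaggerate downward binding signals and conceal upward ones.

We will therefore inspect each electrode before subtracting. Unless controls stay within blank variability across the titration and in cytokine-free medium, we will repeat the measurements with **all electrodes conditioned overnight in 10 nM lysozyme in 1× PBS at 4 °C**.

After washing in 1× PBS, electrodes will rest for 15 minutes in blank sample buffer at room temperature. Samples will incubate for 15 minutes at physiological ionic strength. Baseline and sample readings will both use 0.001× PBS for rinsing and measurement.

Because support for this recipe is limited, we will compare conditioned and unconditioned spares. Acceptance requires flat controls, a preserved interleukin-6 response and no sensing response to unrelated proteins. Detection will require a shift three standard deviations beyond the protein-exposed control mean, in the binding direction.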